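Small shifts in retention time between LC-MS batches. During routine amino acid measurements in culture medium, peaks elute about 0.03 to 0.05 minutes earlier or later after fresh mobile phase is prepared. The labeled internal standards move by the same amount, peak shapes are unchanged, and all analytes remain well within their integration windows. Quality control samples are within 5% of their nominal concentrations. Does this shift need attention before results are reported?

No, you can report the results. A shift of 0.03 to 0.05 minutes is normal with fresh mobile phase, usually reflecting tiny differences in composition or pH. Your internal standards track the analytes, peak shapes are unchanged and QCs are within 5%, so nothing suggests quantification is affected.

Note the shift and mobile phase lot in the batch record. If you'd like tighter retention times, prepare the solvents by weight and equilibrate with 10 to 20 column volumes after changing bottles.

It would be worth investigating if retention starts drifting steadily in one direction, peaks approach the window edges, or close pairs such as leucine and isoleucine lose resolution.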